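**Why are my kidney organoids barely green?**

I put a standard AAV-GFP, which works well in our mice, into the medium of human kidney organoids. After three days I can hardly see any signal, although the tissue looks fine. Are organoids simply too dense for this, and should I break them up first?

**Best answer:** Calling them too dense could blame the tissue for a capsid problem. AAV9, a favourite in mice, labels human renal cells poorly even in flat culture, and AAV2 is only modestly better. Try AAV6, which can cover almost an entire monolayer and light up most of an intact organoid.

Run it beside your current serotype with matching cassettes at 100,000 vector genomes per cell, including monolayers and untreated controls. Compare positive fractions at 72 hours. Organoid evidence remains slim, so confirm interior labelling in sections.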